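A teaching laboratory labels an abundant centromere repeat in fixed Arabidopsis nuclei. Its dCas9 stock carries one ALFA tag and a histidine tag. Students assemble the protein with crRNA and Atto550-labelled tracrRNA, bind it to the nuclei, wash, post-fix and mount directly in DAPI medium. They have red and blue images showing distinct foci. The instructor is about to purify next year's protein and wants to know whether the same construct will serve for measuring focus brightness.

A fluorescent focus forms when many dCas9 complexes bind neighbouring copies of a repeat. Its intensity above background is approximately

S = N × F × k,

where N is the number of bound complexes, F is the number of dyes per complex and k is the light recorded per dye. The design question is whether ALFA tags affect F.

They do when the dye arrives through an anti-ALFA minibody and a fluorescent secondary antibody. F then grows almost in proportion to tag number from three to twelve, making six per terminus about twice as bright as three per terminus. Twelve per terminus gives weaker labelling with more background, and short linkers make no measurable contribution.

Here, however, the slides go straight from post-fixation to mounting. No antibody is applied, and the red dye is attached to the tracrRNA. Each complex holds one tracrRNA, so F is fixed by the RNA's labelling, however many tags the protein carries. Extra tags would recruit no extra dye. The instructor should purify the same construct and proceed as usual.

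1. Assemble the complex with the same protein and RNA concentrations for every slide.
2. Bind, wash, post-fix and mount as before, including a control without the targeting crRNA.
3. Image all slides at the same settings, avoiding saturated pixels, so that k stays constant.
4. Outline each nucleus using DAPI, and measure mean red intensity within its foci.
5. Measure mean red intensity elsewhere inside that nucleus, and calculate S = red foci − red background.
6. Summarise S across nuclei, and confirm that the control lacks comparable foci.

With F and k constant, S reflects how much complex is bound in the measured area. Running a slide with the old stock beside the new batch will show whether the fresh protein binds equally well.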